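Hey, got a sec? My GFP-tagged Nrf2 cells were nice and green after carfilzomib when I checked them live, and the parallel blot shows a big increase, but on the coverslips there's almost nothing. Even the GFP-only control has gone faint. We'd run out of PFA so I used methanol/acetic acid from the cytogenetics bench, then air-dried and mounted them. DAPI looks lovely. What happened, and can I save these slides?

The fixative almost certainly killed the fluorescence. Methanol/acetic acid denatures GFP, and air-drying makes it worse, while DNA comes through beautifully, hence the lovely DAPI. Your faint GFP-only control is the giveaway, and the live cells and blot say the carfilzomib worked.

You have a decent chance of saving the slides with an anti-GFP antibody, because the protein is probably still there. The native fluorescence is unlikely to come back usefully. Peel off any sealant and soak the slides in PBS until the coverslips slide off without prying, which can take hours or overnight with a hard-setting mountant. Wash three times, then block for 30 to 60 minutes in PBS with 3% BSA and 0.1% Triton X-100.

Use a polyclonal anti-GFP that recognizes denatured protein, typically around 1:500 overnight at 4 °C. Follow with a red or far-red secondary for an hour, so that leftover green signal can't confuse things, then wash and remount with DAPI. Try one GFP-only and one treated Nrf2 coverslip first, plus untransfected or secondary-only cells if you can spare them. Free GFP washes out readily with this fixative, so don't give up on the strength of that control alone. Anti-Nrf2 is worth trying if anti-GFP fails. Because extraction can be uneven, treat rescued images as qualitative and repeat the experiment for nuclear to cytoplasmic ratios.

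For the repeat, fix in 4% PFA in PBS for 10 to 15 minutes at room temperature, keep the coverslips wet, and mount in aqueous antifade. If the PFA hasn't arrived, borrow 10% neutral buffered formalin from histology, which is about 4% formaldehyde and generally preserves GFP well. You could also image live with Hoechst in a glass-bottom dish, since you already know that signal is good.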